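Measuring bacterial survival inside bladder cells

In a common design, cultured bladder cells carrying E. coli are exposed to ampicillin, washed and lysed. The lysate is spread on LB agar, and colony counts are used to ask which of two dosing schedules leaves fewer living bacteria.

These bacteria meet agar straight after ampicillin washout. In M9-glucose cultures of one uropathogenic strain, that step loses most survivors, so lysates deserve a check.

Split untreated and treated lysates between plates and triplicate tenfold dilutions in drug-free treatment medium. Allow several hours plus about 28 doublings, then read growth against a most probable number table. Once untreated counts agree, keep plates if both schedules match within about fivefold. If either is about tenfold or more higher in liquid, confirm independently and count both in liquid.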